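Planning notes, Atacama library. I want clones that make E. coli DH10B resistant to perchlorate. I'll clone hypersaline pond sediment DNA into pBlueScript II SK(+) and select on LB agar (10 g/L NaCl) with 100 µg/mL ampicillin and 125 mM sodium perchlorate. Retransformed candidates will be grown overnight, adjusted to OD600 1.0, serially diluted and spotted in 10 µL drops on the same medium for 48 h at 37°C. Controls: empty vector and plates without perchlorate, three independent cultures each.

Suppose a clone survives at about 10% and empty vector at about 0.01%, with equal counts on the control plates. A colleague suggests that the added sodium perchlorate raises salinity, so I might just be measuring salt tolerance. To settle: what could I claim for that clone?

Let's start by adding up the salt. Our LB contains about 171 mM NaCl, and the perchlorate brings us to roughly 300 mM sodium, equivalent to 1.7% NaCl. For salinity to explain the result, that would have to stop 9,999 of every 10,000 control cells from forming colonies. E. coli plates well at that level, and comparable losses would need far more salt. Sodium may add mild stress, but the toxicity points to perchlorate, a chaotropic anion that destabilises proteins.

What else are our materials doing? Perchlorate is an oxidant on paper, but it is kinetically inert in neutral agar at 37°C, so it won't appreciably attack the nutrients or ampicillin. Ampicillin and the burden of high-copy pBlueScript apply to both strains, and equal control counts argue against unequal plasmid carriage. Retransformation removes the original host's mutations as an explanation.

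Then we have the handling. Overnight growth, dilution and drying of the drops are shared, and equal control counts show that OD600 1.0 delivered similar viable numbers. Dense spots could shelter cells, but we count separate colonies, and small crowding effects won't create a thousandfold gap.

So we can claim that the insert increases DH10B's resistance to sodium perchlorate, raising colony formation about a thousandfold at 125 mM under these conditions. A plate with an extra 125 mM NaCl would answer our colleague directly, and we expect both strains to grow normally on it. We haven't shown that protection is exclusive to perchlorate, that the clone degrades it, or that the gene serves this purpose in its native host.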